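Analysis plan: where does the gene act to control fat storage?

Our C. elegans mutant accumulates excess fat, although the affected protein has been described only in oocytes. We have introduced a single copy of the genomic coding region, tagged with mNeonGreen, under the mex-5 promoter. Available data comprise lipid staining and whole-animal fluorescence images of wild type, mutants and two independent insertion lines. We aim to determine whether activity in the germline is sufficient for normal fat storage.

Tissue assignment will precede the rescue analysis, since rescue demonstrates a working protein without locating its action. The retained introns could drive expression in the intestine, itself a major fat store, despite the germline promoter. Intronic GATA-factor sites are a plausible but untested cause of such expression.

We will inventory the native sequence and search both intron strands for these sites, using matches only as pointers. Using exposures that reveal dim tissues, we will subtract the mean intestinal intensity of identically imaged, age-matched untagged mutants from each transgenic measurement. A remainder that exceeds control variation, is specific to the tag's channel and occurs in both lines will be treated as probable transgene product.

If that criterion is met, the decisive test will be a cDNA version with synthetic introns at the same locus. We will conclude germline sufficiency only if intestinal signal disappears and fat storage is still restored. Persistent signal will prompt examination of the promoter, untranslated regions and insertion site. Any claim about native intestinal expression will require examining the endogenous product.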